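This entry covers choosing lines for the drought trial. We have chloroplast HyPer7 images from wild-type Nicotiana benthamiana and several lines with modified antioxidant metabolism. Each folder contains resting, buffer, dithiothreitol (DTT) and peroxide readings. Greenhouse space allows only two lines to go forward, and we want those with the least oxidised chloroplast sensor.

Such folders arise when each line is given its own calibration endpoints. However, DTT can oxidise HyPer7 in redox-altered plants, inflating the minimum and making a poor candidate look best. Evidence is narrow, so test every line.

1. Compare F488/F405 (R) three minutes after 10 mM DTT or buffer. Reject DTT unless it lowers R, because even stable readings can be false minima.
2. Co-express chloroplast-targeted ascorbate peroxidase (APX) and verify it against enzyme-free controls. Take Rmin from the single treatment that reproducibly reads lowest. Never combine them, since DTT can raise R in APX tissue.
3. Read Rmax three minutes after 10 mM peroxide, without added APX, which suppresses it. Confirm saturation across 0.1–10 mM.
4. If any line lacks a minimum, use matched wild-type endpoints throughout and label the scale wild-type-referenced. If maxima also differ, use ratios relative to wild-type mock.
5. Rank by 100 × (R − Rmin)/(Rmax − Rmin). Check that resting means lie between endpoints and raw ratios support the winners, because calibration alone can create a lead.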